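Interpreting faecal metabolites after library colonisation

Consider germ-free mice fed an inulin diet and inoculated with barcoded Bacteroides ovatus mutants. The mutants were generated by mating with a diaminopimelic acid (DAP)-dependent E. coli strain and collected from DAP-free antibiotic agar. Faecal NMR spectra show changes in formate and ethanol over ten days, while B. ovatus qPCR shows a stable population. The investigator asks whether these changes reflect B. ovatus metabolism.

First establish which species the mice carry. The mating donor can outlast selection and colonise alongside B. ovatus, whose primers will never detect it. E. coli itself produces formate and ethanol.

Culture the gavage suspension aerobically, with and without DAP, to expose survivors. Regardless of the outcome, profile faecal DNA by shotgun sequencing, and follow up E. coli reads with donor markers and culture. Finding only B. ovatus supports attribution, within the detection limit. Finding both means the exposure was mixed, and the changes should be reproduced with pure B. ovatus.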